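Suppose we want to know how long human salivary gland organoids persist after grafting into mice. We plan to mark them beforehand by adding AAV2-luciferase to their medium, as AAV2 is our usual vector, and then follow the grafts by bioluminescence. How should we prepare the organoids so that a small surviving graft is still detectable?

Graft light scales with surviving cells multiplied by the fraction labelled, so poor labelling can resemble graft loss. That fraction equals the share of cells reached multiplied by the share of those transduced. Cutting organoids targets only the first factor. The second depends on the vector: even in exposed monolayers from human stem-cell-derived kidney organoids, AAV6 labels nearly everything and AAV2 about a tenth, possibly reflecting receptor use.

Salivary cells need their own comparison. Test both serotypes with identical GFP cassettes and doses against untransduced organoids, reading at 72 hours and about a week. Package luciferase in AAV6 if it clearly labels more cells without harm.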